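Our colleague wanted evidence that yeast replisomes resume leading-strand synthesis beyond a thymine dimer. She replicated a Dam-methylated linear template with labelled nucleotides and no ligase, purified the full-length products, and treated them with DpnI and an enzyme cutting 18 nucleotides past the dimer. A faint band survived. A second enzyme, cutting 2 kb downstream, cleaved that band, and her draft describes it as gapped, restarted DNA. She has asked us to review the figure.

The claim is premature, because lagging-strand daughters can pass both tests. Rebuild the template with three unique sites staggered about 20 to 85 nucleotides past the dimer, since genuine gaps can extend beyond them all. Compare DpnI digests containing the nearest one, two and three enzymes on native-then-denaturing gels. Keep the shortest window that eliminates Okazaki fragments while preserving stalled and restart strands. Both should disappear without damage or without an essential origin-firing factor. The spacing has only qualitative support, and the recovered signal is a lower bound because shorter gaps get cut.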